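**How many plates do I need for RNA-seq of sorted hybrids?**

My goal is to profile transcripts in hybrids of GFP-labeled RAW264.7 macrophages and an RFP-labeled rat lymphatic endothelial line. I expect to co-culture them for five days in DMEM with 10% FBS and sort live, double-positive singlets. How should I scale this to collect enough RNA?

**Best answer:** Change the medium before adding plates. For at least one rat line, serum leaves under 2% of endothelial cells double-positive, whereas BSA medium gives around 30%. Attach overnight in 5% FBS, rinse three times with DPBS, then culture for five days in serum-free, low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA.

Macrophages that have eaten red debris would pass your gate, so compare counts and images from both media once. If BSA yields more double-positive cells per well, mostly with intact multiple nuclei and both colors throughout, sort from BSA cultures.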